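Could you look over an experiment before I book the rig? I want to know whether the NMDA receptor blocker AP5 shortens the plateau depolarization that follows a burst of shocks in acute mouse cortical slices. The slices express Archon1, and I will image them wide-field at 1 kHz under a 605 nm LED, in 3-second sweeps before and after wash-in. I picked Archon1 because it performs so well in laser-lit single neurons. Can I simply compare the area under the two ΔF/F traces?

Those areas will include any movement of the baseline. In at least one setup like yours, Archon1 recordings lose 4 to 5% of their brightness in 3 seconds, about twice an average burst response. That could bury your plateau, and steadiness in laser-lit neurons is no guarantee against it.

Give every stimulated sweep two partners without shocks, keeping the field, LED power and duration identical. Take new partners after wash-in, since the drift may have changed by then. Write down the first partner's starting brightness and its loss in both counts and percent. Convert each sweep to ΔF/F using its own opening frames, and subtract the first partner from the stimulated sweep.

Then subtract the first partner from the second as well, and integrate what is left over your plateau window. This area estimates how much plateau the correction can add or remove by itself.

Report an AP5 effect if the change in corrected area is much larger than these leftover areas. If it is comparable or smaller, patch neurons and measure the plateau electrically before claiming it.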